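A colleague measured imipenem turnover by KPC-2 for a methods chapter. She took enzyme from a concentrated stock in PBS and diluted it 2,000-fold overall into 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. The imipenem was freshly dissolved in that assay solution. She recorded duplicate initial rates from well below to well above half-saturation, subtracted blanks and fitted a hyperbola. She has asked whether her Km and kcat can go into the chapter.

Her analysis is sound. The one thing worth a moment's arithmetic is the PBS, because phosphate competes with substrate for KPC-2, with a Ki of about 7 mM. When tens of millimolar reach the cuvette, Km comes out several times too high even though the curve looks normal. Carryover from stocks starts to matter above roughly 0.5 mM.

PBS contains about 10 mM phosphate, and her 2,000-fold dilution leaves about 0.005 mM. The expected inflation factor is 1 + 0.005/7, which amounts to less than a tenth of one percent. That is far smaller than pipetting error. The assay buffer itself is dilute HEPES with salt, which suits this enzyme, so she has no reason to dialyse the stock or repeat the measurements.

She should keep her fit to v = Vmax[S]/(Km + [S]) and her calculation of kcat as Vmax divided by enzyme concentration. Both constants can go into the chapter, accompanied by their confidence intervals, the assay composition and the temperature.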